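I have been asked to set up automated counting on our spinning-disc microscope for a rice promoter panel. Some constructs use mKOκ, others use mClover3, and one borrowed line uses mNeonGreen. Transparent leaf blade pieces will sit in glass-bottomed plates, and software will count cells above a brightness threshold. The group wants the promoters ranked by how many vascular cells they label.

Fluorescent proteins differ in how much fixation they need to withstand ClearSee. With one short treatment, my ranking could reflect protein survival, because faded cells would drop below the threshold.

I therefore need three workflows. The mKOκ pieces get 1.5 hours, which would also suit tdTomato or mTurquoise2. The mClover3 blades get two or three razor strokes across the wet adaxial surface and then three full hours. I will scrape the mNeonGreen line, view it live and report it separately, as neither scraping nor fixing overnight makes it dependable after clearing.

My fixative will be fresh 4% formaldehyde with 0.1% Silwet L-77. I will hold 5 mm pieces under vacuum at room temperature throughout, venting five times at the outset and at 15-minute intervals. After rinsing twice for a minute in phosphate-buffered saline, I will clear for four days to four weeks, changing solution every other day.

The size of the loss is unknown. Before setting thresholds, I will check live scraped, just-fixed and cleared pieces from one positive leaf per reporter, holding exposure and depth constant.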